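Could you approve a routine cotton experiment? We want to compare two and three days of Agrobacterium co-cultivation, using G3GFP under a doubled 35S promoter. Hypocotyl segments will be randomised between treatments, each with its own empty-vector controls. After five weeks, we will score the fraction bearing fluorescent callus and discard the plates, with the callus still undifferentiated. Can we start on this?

Most people would ask about autofluorescence from wounded tissue, but your empty-vector controls already show how much glow to disregard.

My own question was whether the marker has to stay visible through a change of cell identity, since a reporter that performs well beforehand can fade afterwards. Yours does so in cotton. G3GFP becomes pale in somatic embryos, although sfGFP and Clover stay bright from the same vector and promoter. The reason is unknown, but it means that an embryo screen could undercount transformants unless its variant had been checked at that stage.

This fading comes with differentiation, however, and your cultures will be scored and thrown away as callus. There, G3GFP gives a strong signal, as the other two greens do, so changing it would gain you nothing. Keep the construct and run the comparison as written.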